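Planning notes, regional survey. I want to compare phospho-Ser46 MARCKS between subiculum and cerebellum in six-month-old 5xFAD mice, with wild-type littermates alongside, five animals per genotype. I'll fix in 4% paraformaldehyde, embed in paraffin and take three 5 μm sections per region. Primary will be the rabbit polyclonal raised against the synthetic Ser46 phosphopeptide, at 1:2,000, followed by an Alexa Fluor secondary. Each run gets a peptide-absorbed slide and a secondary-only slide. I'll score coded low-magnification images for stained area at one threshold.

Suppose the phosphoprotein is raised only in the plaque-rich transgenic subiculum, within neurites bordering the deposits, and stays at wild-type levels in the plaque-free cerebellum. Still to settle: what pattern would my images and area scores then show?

The only tissue expected to stain strongly is also the only tissue full of plaques, so an antibody that bound aggregated amyloid-beta could give similar area scores. That would need real affinity for an unrelated sequence or general stickiness toward plaques, and nothing about a MARCKS phosphopeptide antibody at 1:2,000 suggests either. Sticky binding would persist on the peptide-absorbed slide, and amyloid binding would be expected to light up the deposits themselves, whereas neuritic signal surrounds them. I have no reason to change the prediction.

Transgenic subiculum should show bright patches at low magnification, resolving on closer inspection into rings and clusters of swollen neurites around comparatively dim cores. Wild-type subiculum and the cerebellum of both genotypes should show only baseline staining, and both control slides should lack the neuritic signal.

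Averaging the three sections to give one value per region per mouse, stained area should be clearly higher in 5xFAD than in wild-type subiculum, while cerebellar scores overlap. The two regions need not share a baseline, so the result to report is a genotype difference confined to the subiculum.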